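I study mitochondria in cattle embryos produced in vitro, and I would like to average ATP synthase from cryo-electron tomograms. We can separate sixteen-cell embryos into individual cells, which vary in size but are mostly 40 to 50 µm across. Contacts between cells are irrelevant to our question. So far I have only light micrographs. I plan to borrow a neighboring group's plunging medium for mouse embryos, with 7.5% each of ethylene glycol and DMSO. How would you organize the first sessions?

Spend them finding the least cryoprotectant your cells need. The borrowed medium is intended for whole embryos about 80 µm wide. It may well give beautiful ice immediately, while dulling the protein contrast needed to align ATP synthase.

For orientation, single 35 µm blastomeres from 6/8-cell mouse embryos vitrify reliably at 2.33% of each agent, roughly a third of that recipe, but not at 1.75%. Your cells are larger and richer in lipid, so their threshold must be measured.

Sort them by diameter and try 7.5%, 5%, 3.5%, 2.33% and 1.75% of each, introducing the agents in steps. Leave space between cells, since clusters are hardest to vitrify. Mill several grids per dose, look for crystalline ice, and choose the weakest mixture that works repeatedly for each size class.

The benefit in cattle cells is unproven, so compare contrast among the vitreous conditions at matching thickness and defocus. Before collecting at scale, also check that separated cells can reaggregate into blastocysts, and compare a preliminary average with one from undissociated embryos.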